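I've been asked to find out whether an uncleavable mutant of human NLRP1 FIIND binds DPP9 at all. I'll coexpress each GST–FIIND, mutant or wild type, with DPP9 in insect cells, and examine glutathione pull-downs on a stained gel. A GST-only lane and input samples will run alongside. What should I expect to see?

Sticky beads are the obvious worry, but the GST lane covers that.

I am using a sign of contact, and contact exaggerates success when the conclusion concerns a fuller assembly. With these proteins, even cleaved FIIND can retain its UPA subdomain, so a good pull-down may contain little ternary complex and yield bare DPP9 on SEC–MALS. Reports differ, and anyone wanting that complex should check its mass against a preparation with separately expressed SUMO–UPA.

My wild-type sample may well lack free UPA. But my question is only whether two proteins bind, and binary binding needs neither cleavage nor release. I expect DPP9 in both FIIND lanes, above the GST background. I'll run the pull-downs as planned and report that result as binding.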